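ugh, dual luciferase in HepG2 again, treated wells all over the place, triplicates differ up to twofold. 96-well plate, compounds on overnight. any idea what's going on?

If your vehicle wells are tight, my best bet is uneven cell loss from overnight toxicity, followed by uneven dosing. Look at the raw firefly and Renilla counts separately and in plate order, since that usually separates the causes.

- If both signals drop together in the bad wells, cells are probably dying or washing off, and the ratio gets noisy as Renilla nears background. Check for rounding and bare patches before lysis, then lower the dose or try 6 to 8 hours. Collagen coating and gentle washing help them stay put.

- If Renilla is steady but firefly jumps around, suspect dosing or precipitation. Look for crystals, premix each compound in warm medium, and dispense all replicates from that tube. Keep DMSO matched, ideally at 0.1% and no higher than 0.5%.

- If the outliers sit around the edge, evaporation is likely. Fill the outer wells with PBS and use the inner 60.

- If vehicle wells scatter too, blame seeding or transfection, because HepG2 clump badly. Make a proper single-cell suspension, transfect in bulk, and seed about 20,000 cells per well, remixing often. Leave the plate on the bench for 20 minutes so they settle evenly.

- If the same lysate gives different readings, it's the assay. Shake for 15 to 20 minutes in passive lysis buffer, use room-temperature reagents and white plates, and prime the injectors.

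Next time, run one plate with vehicle, a known inducer and your worst compound at full, one-third and one-tenth dose, six wells each. Scatter that disappears at lower doses points to toxicity or solubility, and the microscope should tell you which. Aim for a CV under about 15% on the ratios.

Watch for Renilla shifting consistently with treatment too, since compounds can affect the control promoter or enzyme. If it does in healthy cells, normalize to total protein. If transfection stays erratic and you'll be running this often, make a stable reporter pool.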